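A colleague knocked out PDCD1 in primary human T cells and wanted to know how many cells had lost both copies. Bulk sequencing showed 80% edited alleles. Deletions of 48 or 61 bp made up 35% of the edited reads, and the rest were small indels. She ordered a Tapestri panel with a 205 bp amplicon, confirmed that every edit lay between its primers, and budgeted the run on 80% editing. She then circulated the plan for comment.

Single-cell genotypes come from amplifying each cell's DNA in a droplet and filtering its reads, typically at ten reads and a 20% allele fraction. A poorly recovered allele can therefore vanish. Deletions over about 40 bp in short amplicons can be undercounted even with both primer sites intact, so her check was insufficient.

Her deletions leave products of 157 and 144 bp, below the roughly 170 bp where recovery becomes suspect. She should budget on the small indels alone, using E × (1 − L), where E is bulk editing and L is the share of edited reads with long deletions. That gives 0.80 × 0.65, or 52% reported editing, although true editing is unchanged.

The evidence for this discount is thin, so she should pilot both assays on one cell batch and compare indel-length histograms. A shortage confined to long deletions suggests assay bias. She can then divide the biallelic cells she needs by the pilot's biallelic fraction and genotyping rate, remembering that some apparent heterozygotes may have both copies edited.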